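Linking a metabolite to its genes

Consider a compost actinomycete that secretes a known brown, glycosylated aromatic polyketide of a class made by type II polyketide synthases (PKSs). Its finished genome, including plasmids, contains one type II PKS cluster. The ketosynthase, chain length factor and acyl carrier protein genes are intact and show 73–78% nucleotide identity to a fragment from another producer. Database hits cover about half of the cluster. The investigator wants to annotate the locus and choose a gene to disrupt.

Moderate identities can mislead when they are used to choose among several type II PKS clusters. Core genes chiefly record ancestry, so a lower-scoring cluster that carries the genes for the product's distinctive decorations may make the whole compound. That difficulty requires competing candidates. This genome is finished and contains only one, so there is no ranking to get wrong and no assembly gap in which a rival could hide.

The ordinary assignment is therefore appropriate. Annotate the cluster as the putative source and choose its ketosynthase for disruption. Neither the moderate identity nor the partial database coverage is a reason to propose another backbone source. Locating the sugar genes will help describe the pathway, but the choice of target need not wait for it.

Make an in-frame deletion, compare mutant and parent extracts by LC-MS, and reintroduce the intact gene. The compound should disappear and then return. Predictions from sequence have a mixed record across laboratories, so complete this check before removing the word "putative."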